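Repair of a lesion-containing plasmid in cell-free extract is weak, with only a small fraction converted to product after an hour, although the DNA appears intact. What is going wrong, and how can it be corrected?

My first suspect is low extract activity or unsuitable reaction conditions. Run a familiar substrate, such as a uracil duplex, alongside your plasmid, ideally with a proven extract too. If both substrates fail in your extract, start there. If only the plasmid fails, look at its preparation and the lesion.

For mammalian extract, try 50 to 100 µg protein with 100 to 300 ng plasmid in 50 µL at 30 °C. Include 5 mM magnesium, 50 to 70 mM KCl, 2 mM fresh ATP, phosphocreatine with creatine kinase, and 20 µM of each dNTP. Use a freshly thawed aliquot and titrate the DNA downward, since excess substrate lowers fractional conversion.

Next, lesion recognition may be limiting. For a base lesion, pretreat with the appropriate glycosylase and APE1. Nearly complete nicking confirms that the lesion is present, and improved repair identifies incision as the bottleneck. Accumulating nicked intermediates instead suggest poor synthesis or ligation. For bulky adducts, a few percent repair can be normal, and mismatch repair generally needs a nick to direct it.

Finally, carryover from purification can inhibit repair or the diagnostic digest. Reprecipitate the substrate and check that a lesion-free plasmid taken through the whole procedure cuts completely.

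Sample from 15 minutes to three hours. If an early plateau responds only to fresh extract, make a new, more concentrated batch, preferably nuclear.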